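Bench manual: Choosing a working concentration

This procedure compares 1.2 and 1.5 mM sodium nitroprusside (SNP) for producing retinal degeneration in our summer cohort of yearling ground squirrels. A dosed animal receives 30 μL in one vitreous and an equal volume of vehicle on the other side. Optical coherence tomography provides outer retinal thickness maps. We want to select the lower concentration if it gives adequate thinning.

1. Randomly allocate a third group to vehicle in both eyes. Either concentration can injure the opposite retina, so a small difference between sides could mean that both have degenerated. Budget for nonresponders.
2. Map every eye before dosing and on days 1, 3, 7, 14, and 21. Follow several registered sites, because lesions are patchy.
3. From day 14, when early distortion has settled, express loss as 1 − current thickness/starting thickness. This keeps one eye's injury out of the other's score.
4. For each concentration, take the mean loss in SNP eyes minus that in the third group, using one value per squirrel. Choose the dose from these figures. Subtracting the partner eye's change would discard real damage and could even reverse the ranking.
5. Score partner eyes against the third group as well. Have a masked reader record band disruption, lesion extent, and the number affected. Spread between eyes is only thinly documented, so measure it in this cohort and apply no standard correction.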